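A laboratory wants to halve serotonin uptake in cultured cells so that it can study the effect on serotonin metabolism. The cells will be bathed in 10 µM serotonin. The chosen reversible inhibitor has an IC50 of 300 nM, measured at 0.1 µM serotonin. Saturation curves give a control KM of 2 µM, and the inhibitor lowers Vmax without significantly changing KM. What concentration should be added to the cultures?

The dose depends on which transporter states are present. Resting transporters face outward, whereas cycling ones accumulate inward because their return is slow. Assign apparent inhibition constants Kic and Kiu to the resting and saturated conditions:

v = Vmax[S]/{KM(1 + [I]/Kic) + [S](1 + [I]/Kiu)}.

Setting v to half its uninhibited value, with θ = [S]/(KM + [S]), gives

1/IC50 = (1 − θ)/Kic + θ/Kiu.

Thus 300 nM carries over only if the constants are equal. The saturation curves seldom establish that. With a fraction f of Vmax remaining, the rate equation gives a relative KM of f + (1 − f)Kiu/Kic.

Suppose Kiu = Kic/4. At f = 0.5, KM falls by under 40%, which noise can conceal. Yet raising θ from 0.05 to 0.83 lowers IC50 threefold, so 300 nM would leave only a quarter of uptake.

That ratio is illustrative, so measure full inhibition curves together at 0.1, 2 and 10 µM serotonin, keeping uptake linear and matching the cultures' preincubation. Fit both constants, and dose at the IC50 for 10 µM.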